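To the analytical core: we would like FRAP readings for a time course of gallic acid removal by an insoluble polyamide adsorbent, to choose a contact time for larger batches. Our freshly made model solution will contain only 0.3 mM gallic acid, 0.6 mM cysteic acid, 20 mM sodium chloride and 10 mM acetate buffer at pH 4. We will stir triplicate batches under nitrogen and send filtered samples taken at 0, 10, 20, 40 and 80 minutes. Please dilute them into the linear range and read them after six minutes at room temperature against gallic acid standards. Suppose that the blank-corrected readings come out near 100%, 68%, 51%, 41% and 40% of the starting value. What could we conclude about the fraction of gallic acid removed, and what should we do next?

We can equate lost FRAP signal with lost gallic acid if nothing else reduces the iron and nothing but the adsorbent removes the gallic acid.

Cysteic acid is present at twice the concentration, but unlike cysteine, its sulfur is already fully oxidized to sulfonate, so it will not reduce the reagent. Neither will chloride or acetate, and our weak pH 4 buffer will barely disturb the acetate-buffered assay.

Could we be oxidizing the gallic acid instead of adsorbing it? That would be a concern in aerated alkali, but a fresh solution at pH 4 under nitrogen should be stable for 80 minutes. The plateau also argues against continuing decay. The polyamide is insoluble and filtered out, so adsorption stops at sampling, and any constant proportional loss on the filter cancels against the filtered starting sample.

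Gallic acid may still be developing color at six minutes. However, our standards are the same compound, read at the same time and temperature within the linear range, so incomplete development cancels too.

We can therefore take the readings at face value. Subtracting each from 100% gives removals of 32%, 49%, 59% and 60%. At the end, 0.40 × 0.3 mM = 0.12 mM remains dissolved. By 20 minutes we have 49/60, or about 82%, of the final removal, and by 40 minutes we have 59/60, or about 98%. Doubling the time again gains only one percentage point, which may be within replicate scatter.

We can conclude with good confidence that about 60% of the gallic acid is removed, with uptake essentially complete by 40 minutes. We should go ahead with a 40-minute contact time for the larger batches, keeping the same adsorbent-to-solution ratio and comparable mixing.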